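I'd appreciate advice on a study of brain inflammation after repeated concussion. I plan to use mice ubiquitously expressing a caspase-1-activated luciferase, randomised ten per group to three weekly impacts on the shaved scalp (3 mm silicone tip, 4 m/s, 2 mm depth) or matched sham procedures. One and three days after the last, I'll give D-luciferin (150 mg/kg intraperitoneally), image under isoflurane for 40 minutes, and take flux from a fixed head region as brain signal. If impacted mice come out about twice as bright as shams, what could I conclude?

Your shams account for shaving, anaesthesia and baseline reporter activity, but they lack a struck scalp and skull as well as an injured brain. Three impacts at 4 m/s are likely to inflame those overlying tissues, which also carry the reporter, and days one and three fall within that response. This extra light occurs only in the impacted group, so comparison with shams cannot cancel it.

It could easily be large enough. Light from skin reaches the camera with little loss, whereas brain light is absorbed and scattered on its way out. Luciferin also reaches skin more readily than brain. If superficial tissues supplied, for illustration, half the sham signal, tripling their output would double head flux with no change in the brain.

Substrate delivery may not cancel either. Impacts can increase local perfusion and blood-brain barrier leakage, so the same dose could produce more light from the same amount of active reporter. Its size here is uncertain, but because luciferin entry into brain is restricted, it could contribute appreciably. Imaging for 40 minutes captures the peak without equalising delivery.

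You could conclude that repeated impacts double reporter light from the head, consistent with local inflammation, but you could not assign that increase to the brain. I would expect a substantial scalp and skull contribution. At each time point, image freshly separated scalp, skull cap and brain from a subset in equal luciferin concentrations, and confirm cleaved caspase-1 or mature IL-1β in perfused brain. An increase in the brain itself would support your claim.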